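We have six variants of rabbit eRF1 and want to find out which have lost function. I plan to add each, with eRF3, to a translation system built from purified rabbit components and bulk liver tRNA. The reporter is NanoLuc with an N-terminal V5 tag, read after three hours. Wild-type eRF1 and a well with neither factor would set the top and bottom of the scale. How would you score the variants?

Score them by the size of the protein they produce, because the top and bottom of your light scale may nearly coincide. Ribosomes left for hours without termination factors seem to read past the stop, and NanoLuc with an added tail may shine well. A dead variant could then look normal.

Start with your two controls. This behavior is known from one human system and reports from other labs are mixed, so test it in yours before screening.

Map the next in-frame stop and the end of the transcript. Each added codon contributes about 0.11 kDa, so thirty would mean resolving roughly 3 kDa. Use part of every well for luminescence and part for a V5 blot, including a well without eEF2 as the true floor. Digest a portion with RNase A, which removes shifts caused by attached tRNA and leaves protein extensions.

For each variant, divide the signal in longer, RNase-resistant bands by all V5 signal in the lane. A fraction approaching the no-factor control indicates defective termination, however bright the well.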